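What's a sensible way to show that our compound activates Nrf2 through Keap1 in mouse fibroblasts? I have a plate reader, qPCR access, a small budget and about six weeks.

I'd show that the compound induces Nrf2 targets, then test whether that requires Nrf2 and Keap1 using siRNA.

1. In weeks one and two, find a nontoxic dose range with a resazurin assay. Measure Nqo1, Hmox1 and Gclm by qPCR at 6 and 16 hours, using matched DMSO and 5 µM sulforaphane as controls.

2. In weeks three and four, treat cells 48 hours after transfecting control, Nrf2 or Keap1 siRNA at 10 to 20 nM. Use two siRNAs per gene and confirm knockdown. Nrf2 loss should blunt induction, while Keap1 loss should raise the baseline and leave little further response. Include a submaximal dose, and remember that partial knockdown leaves some response.

3. Use the remaining time to reach three independent replicates and, if you can, blot for Nrf2 after two to four hours. More protein without more mRNA supports stabilisation.

Ask around for Nrf2 and Keap1 knockout MEFs now, since they give cleaner answers if you can borrow them quickly.

These results would support Keap1 dependence, but direct action needs another test. For an electrophile, compare wild-type and C151S Keap1 rescue in knockout cells, bearing in mind that other cysteines can be the sensor. For a nonreactive compound, a Keap1 and Nrf2 peptide displacement kit is the better buy, provided your reader measures fluorescence polarisation.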